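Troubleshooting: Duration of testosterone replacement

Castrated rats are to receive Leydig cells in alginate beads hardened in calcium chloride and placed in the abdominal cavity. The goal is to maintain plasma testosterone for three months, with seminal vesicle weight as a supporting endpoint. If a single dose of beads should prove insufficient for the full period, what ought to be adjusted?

Most people would first load more cells, assuming that they wear out. That leaves the gel untested. Some coated calcium-alginate capsules of ovarian cells in the rat omentum lose estradiol output after roughly six to nine weeks, with most cells alive and target organs still benefiting. Strontium crosslinking prevents that loss. Calcium gels perform differently in different labs, and Leydig cells may not share the problem, so establish the pattern first.

Measure testosterone weekly through day 90, at a fixed hour, alongside intact males and castrated males with empty beads. Check recovered beads for mineral and viability.

If testosterone declines for weeks despite good survival, compare beads differing only in calcium or strontium gelling, even without visible deposits. Pilot the strontium chloride concentration and bath time. Add empty strontium beads if you assess bone, which strontium itself can affect.

If cells are dying or both gels fail, investigate oxygenation and cell loss. Stay with calcium if testosterone holds, and adopt strontium only if it prevents a decline in your beads.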